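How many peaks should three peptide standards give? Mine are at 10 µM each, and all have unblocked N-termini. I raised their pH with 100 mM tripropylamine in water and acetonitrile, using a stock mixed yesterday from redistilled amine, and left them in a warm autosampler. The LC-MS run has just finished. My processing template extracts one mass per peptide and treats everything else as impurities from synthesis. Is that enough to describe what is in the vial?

Best answer: Spectra of peptides exposed to tripropylamine can contain extra species, because the reagent can carry propionaldehyde even after distillation. This forms Schiff bases at N-termini, adding 40.031 Da. Allow for six species, and do not blame the synthesis yet.

Extract each parent plus 40.031 divided by its charge, which means about 20.016 higher for doubly charged ions. Shifted b ions with unshifted y ions support the assignment.

To gauge exposure, multiply amine concentration by aldehyde fraction. A rough, indirect figure of 0.05–0.07% gives 50–70 µM, more than your 30 µM total peptide, and wet stocks can worsen with age. That indicates risk without predicting yield, which is poorly known at your concentration and could be low.

For the repeat, put 7–9 mM n-propylamine into the 100 mM base and give it 20 minutes at room temperature before the standards go in. Compare this with plain base and with no base. Adducts should be limited to plain base. If you plan amine-reactive labeling, consider another base, since n-propylamine competes for the label.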